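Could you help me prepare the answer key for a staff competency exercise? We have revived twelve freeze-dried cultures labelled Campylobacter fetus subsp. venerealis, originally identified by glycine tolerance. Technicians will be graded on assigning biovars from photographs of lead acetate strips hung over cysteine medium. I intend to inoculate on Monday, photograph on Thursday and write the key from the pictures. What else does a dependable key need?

Most people would take Thursday's photographs and enter every white strip as biovar venerealis. However, roughly one intermedius isolate in five has yet to blacken its strip at 72 hours, so your key could reward wrong answers. The change that matters most is adding a Saturday reading.

1. Confirm the old labels by PCR, requiring both nahE and ISCfe1. Glycine tolerance can mislead, subspecies *fetus* usually makes H₂S too, and *C. hyointestinalis* can carry ISCfe1. Choose primers for the ISC2 region, or use them to retest any nahE-positive culture that older primers call ISCfe1-negative.
2. Incubate the tubes microaerobically at 37 °C for five days in a sealed container. Include an uninoculated tube, since contamination can imitate a late positive, and known strains of both biovars.
3. Photograph on Thursday and again on Saturday. Blackening on either day means intermedius. The correct answer for a white Thursday strip is "pending", however good the growth. Most slow producers will show by Saturday.
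4. Run the published L-cysteine transporter PCR on cultures whose strips stay white. A 714 bp product means intermedius, while 310 bp reflects the partial deletion in biovar venerealis. This PCR can also settle the biovar if nobody can come in at the weekend.
5. Write the method and incubation time beside each answer. Where a white strip accompanies a 714 bp product, favour PCR and show both results. Sequencing can check whether the transporter is complete. Without PCR, a five-day negative is only presumptive biovar venerealis.

Teach your staff how to weigh a negative, too. Assuming no false positives, its chance of being intermedius is pm/(pm + 1 − p), where p is the local intermedius proportion and m is the miss rate. Estimate both from your own paired readings and PCR. That check is worthwhile because support for the five-day reading is limited and does not cover other media or longer incubation.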